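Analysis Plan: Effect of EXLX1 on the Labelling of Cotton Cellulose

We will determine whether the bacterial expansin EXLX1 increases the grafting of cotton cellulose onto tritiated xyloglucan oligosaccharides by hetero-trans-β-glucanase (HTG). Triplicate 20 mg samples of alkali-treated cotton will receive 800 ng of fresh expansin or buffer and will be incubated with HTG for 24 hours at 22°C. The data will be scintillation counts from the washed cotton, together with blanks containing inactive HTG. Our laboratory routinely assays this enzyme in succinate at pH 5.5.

The routine pH of 5.5 suits HTG but is where expansin's stimulation nearly vanishes, so using it risks a false negative. We will first calculate R, the ratio of blank-corrected counts with and without expansin, at pH 4.5, 5.5, 6 and 6.8. Limited evidence favours 4.5, but we will adopt whichever gives the largest reproducible R with counts well above background, then test for stimulation in new reactions. All reactions will contain 0.33 mg/ml bovine serum albumin to suppress nonspecific protein effects, and stimulation will count as genuine only if it survives additional albumin.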